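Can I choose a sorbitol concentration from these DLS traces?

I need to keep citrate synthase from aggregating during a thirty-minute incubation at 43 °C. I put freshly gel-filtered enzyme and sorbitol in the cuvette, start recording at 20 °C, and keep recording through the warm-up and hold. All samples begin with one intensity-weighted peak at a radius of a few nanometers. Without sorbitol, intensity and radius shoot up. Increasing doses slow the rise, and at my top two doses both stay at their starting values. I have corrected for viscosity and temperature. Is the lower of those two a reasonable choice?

Your recording begins before the stress does, with the enzyme still at its expected small size. That makes the ordinary reading of these traces sound, and the lower of the two doses is a reasonable choice.

Flat traces mislead when damage happens before anyone is watching, as when a sample is frozen, thawed and only then put in the instrument. Most of the protein may already be in micron-sized aggregates, and an additive that halts their growth looks protective. In that situation you must centrifuge and measure the soluble protein to learn what was recovered. Your samples have no such unobserved interval. Forming large particles would have raised the intensity and radius during the recording, just as it does in your control.

You can therefore finish the analysis in the usual way.

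1. Subtract the scattering of the matching sorbitol buffer from each trace, and align the traces at the time the cuvette reaches 43 °C.

2. Measure the initial slope of the rise, v, treating any lag consistently. Call the slope without sorbitol v₀.

3. Fit v/v₀ = 1/[1 + (L/L₅₀)^h], where L is the sorbitol concentration and h describes the steepness. Report L₅₀ as the concentration that halves the scattering rate. Aggregation still occurs there, so your working dose will be higher.

4. Take the lowest dose at which intensity and radius remain at their preheating values for the entire thirty minutes. You have already identified it.

5. Repeat that condition alongside a sorbitol-free control. If the repeat drifts upward late in the hold, use the next dose up.

Describe the result as suppression of detectable aggregation at this temperature, duration and protein concentration. If your experiment also depends on catalysis, run your normal activity assay, since particle size does not report on that.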